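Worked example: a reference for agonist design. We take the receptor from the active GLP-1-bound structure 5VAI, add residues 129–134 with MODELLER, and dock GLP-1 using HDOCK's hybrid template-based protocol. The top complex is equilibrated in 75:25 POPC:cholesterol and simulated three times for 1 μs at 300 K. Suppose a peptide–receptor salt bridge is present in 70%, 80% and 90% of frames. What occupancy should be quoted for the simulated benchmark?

Quote an occupancy of 80% ± 10 percentage points, as the mean and sample standard deviation of three 1 μs simulations.

The runs are equally long, so they carry equal weight: (70 + 80 + 90)/3 = 80%. Their deviations from the mean are −10, 0 and +10, giving a standard deviation of √(200/2) = 10 points and a standard error of about 6. The sample size is three, because successive frames within a run are correlated.

Could rebuilding the loop and re-docking have distorted the starting complex? To change this figure appreciably, they would have to shift the peptide's register or displace the interacting residues. The addition is only six residues in the flexible linker between the extracellular domain and the first transmembrane helix, and template-based docking returns GLP-1 to a receptor already shaped around it. A substantially different pose is unlikely, and equilibration relaxes small local strains.

The benchmark is thus a salt bridge present about four-fifths of the time, reported with the three individual values and the distance cutoff used.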